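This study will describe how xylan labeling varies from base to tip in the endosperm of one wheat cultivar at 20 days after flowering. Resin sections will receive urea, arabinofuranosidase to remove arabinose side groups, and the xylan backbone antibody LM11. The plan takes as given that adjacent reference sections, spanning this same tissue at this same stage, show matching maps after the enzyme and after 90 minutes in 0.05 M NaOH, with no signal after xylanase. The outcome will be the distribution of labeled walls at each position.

The agreement between the two reference maps settles the choice of pretreatment. Enzyme treatment misleads when it leaves xylan covered that alkali would expose. That happens in resin-embedded oat about 26 days after panicle emergence, where three to four layers below the aleurone are close to blank with arabinofuranosidase and strongly labeled with NaOH. The reference material for this study has no such discrepancy, and it represents the tissue and age to be scored. NaOH will therefore be omitted.

Sections will spend 30 minutes in 2 M urea, be washed in phosphate-buffered saline, and receive arabinofuranosidase at 1 mg/mL for one hour at room temperature. Washing, blocking and antibody incubations will follow the standard schedule, and acquisition settings will be held constant.

Each region will be classed as labeled or as having no xylan detected, and the classes will be tabulated by position, with the grain as the unit of replication. Intensity will not be converted to xylan content. All scoring will proceed on the enzyme-treated series.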